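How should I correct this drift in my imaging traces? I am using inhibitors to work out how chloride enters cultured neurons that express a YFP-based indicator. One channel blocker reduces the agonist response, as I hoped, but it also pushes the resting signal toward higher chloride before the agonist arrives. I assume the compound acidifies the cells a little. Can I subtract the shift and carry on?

The chloride level your indicator reports depends on membrane voltage as well as on which pathways are open. At room temperature, passive chloride heads toward [Cl]out × 10^(Vm/59), with Vm in millivolts. If your compound depolarizes the cells by 10 mV, that level goes up by about half, and chloride can enter through whatever remains unblocked. You could be subtracting a real increase.

Start with a steady baseline in tetrodotoxin and matched vehicle. Add the blocker alone and allow several minutes for the ratio to level off. Report that shift, and measure agonist responses from the new level.

Then do the two experiments that matter most.

First, repeat the application with external chloride reduced to about 8 mM by gluconate substitution. If the rise goes away, influx is supported. If it stays, suspect pH or optical interference. Substitution can itself change pH, so a pH indicator is a useful backup.

Second, record in current clamp during blocker, agonist and both. This shows whether the blocker depolarizes. Also, if the agonist reaches the same voltage either way, weaker excitation cannot explain your smaller response.

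Follow up with gramicidin perforated patches to obtain resting potential and chloride reversal potential. Passive entry requires Vm to be positive to reversal, which may not hold in immature or chloride-loaded cells. See whether one minute of 20 mM potassium mimics the rise, bearing in mind that potassium also weakens extrusion by KCC2.

Finally, score baseline, peak and recovery separately, because impaired extrusion can lift the baseline and stall recovery without reducing the peak. Try several blockers, as none is specific.

Direct evidence that depolarization causes these baseline shifts is thin, and sizes may differ in intact tissue. You can test the link in your own cells by holding voltage constant while adding the drug.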